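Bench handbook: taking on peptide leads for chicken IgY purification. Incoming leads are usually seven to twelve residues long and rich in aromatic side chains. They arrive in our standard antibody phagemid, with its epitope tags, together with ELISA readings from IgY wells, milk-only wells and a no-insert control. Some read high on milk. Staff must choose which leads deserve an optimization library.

1. **Shorten the connection before judging a lead.** Remove the tags and amber codon by inverse PCR, leaving three alanines between peptide and p3. The peptide and long linker together can cause milk binding, even when the no-insert control is spotless.
2. **Assay both formats side by side.** Apply serial dilutions with equal virion counts to IgY and milk-only wells, include no-insert phage for each format, and detect with anti-M13. Matching prevents a weaker preparation from looking cleaner.
3. **Retain leads whose background alone falls.** Build their libraries in the short vector, so selection does not inherit the artifact.
4. **Follow up other outcomes.** Continued background calls for plastic and blocker tests, because some peptides are sticky in any format. Lost IgY binding justifies a longer spacer, because the site may be recessed.
5. **Verify with synthetic peptide on resin.** Behavior on phage may not carry over to a column.

Three alanines is a default based on slim evidence and may not suit folded inserts, so always complete step 2.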